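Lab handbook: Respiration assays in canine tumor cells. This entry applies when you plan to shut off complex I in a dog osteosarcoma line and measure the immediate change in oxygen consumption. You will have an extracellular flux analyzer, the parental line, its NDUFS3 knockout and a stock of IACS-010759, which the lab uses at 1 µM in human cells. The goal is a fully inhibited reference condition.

1. Test a range spanning 1 µM. Blocking doses do not reliably carry over: B16-F10 mouse melanoma needs roughly five times the IACS-010759 that two human cancer lines need. That does not predict the canine dose.
2. Match DMSO across wells, at 0.1% or less, so solvent cannot explain differences. Titrate FCCP separately so that it gives a true maximum.
3. Read basal consumption, then inject inhibitor, oligomycin, FCCP, and rotenone plus antimycin A. The last addition defines the nonmitochondrial floor.
4. Select the lowest dose that holds the FCCP response at that floor. Basal respiration can disappear before maximal respiration does.
5. Grow parental and knockout cells with drug or vehicle for 72 hours in high-glucose medium with pyruvate and uridine. Knockouts lack the target, so any slowing reveals another action.
6. Verify in permeabilized cells that pyruvate/malate-driven ATP synthesis drops steeply while succinate, which bypasses complex I, still works.

Adopt the dose if it passes, even if it seems large. If knockouts slow, change the dose or compound.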